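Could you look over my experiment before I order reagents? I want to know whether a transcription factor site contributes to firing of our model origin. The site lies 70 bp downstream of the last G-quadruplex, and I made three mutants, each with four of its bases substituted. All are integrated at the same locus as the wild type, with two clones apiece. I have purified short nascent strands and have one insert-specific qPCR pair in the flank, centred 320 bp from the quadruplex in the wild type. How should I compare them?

The usual approach is one shared primer pair, and its flaw appears when insertions or deletions move that amplicon relative to the quadruplex, so that it samples a different part of the initiation peak. Your substitutions leave it at 320 bp in every line, so use the pair you have. Calibrate it on each line's genomic DNA, express enrichment relative to a strong endogenous origin in the same preparation, and account for copy number. Measure background about 5 kb away, then compare each mutant with the wild type across both clones.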